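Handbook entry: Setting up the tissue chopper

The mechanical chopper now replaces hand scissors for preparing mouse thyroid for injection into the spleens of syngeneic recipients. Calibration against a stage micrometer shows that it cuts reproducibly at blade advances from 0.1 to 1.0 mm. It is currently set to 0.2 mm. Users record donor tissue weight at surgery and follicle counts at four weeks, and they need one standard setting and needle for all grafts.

Your follicle counts come from tissue that survives both the blade and about two days without circulation. Cutting is probably the greater hazard, as 0.2 mm pieces tend to vanish despite easy oxygen access.

1. Reset the advance to 0.7 mm, which preserves more uncut interior. Going larger risks splenic bleeding.
2. Fit a 20G needle, because these pieces deform through its slightly narrower bore.
3. If pilot mice bleed, change to 0.5 mm and 23G for a smaller puncture.
4. Verify follicle survival in your first batch, because evidence is limited and laboratories report mixed outcomes.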